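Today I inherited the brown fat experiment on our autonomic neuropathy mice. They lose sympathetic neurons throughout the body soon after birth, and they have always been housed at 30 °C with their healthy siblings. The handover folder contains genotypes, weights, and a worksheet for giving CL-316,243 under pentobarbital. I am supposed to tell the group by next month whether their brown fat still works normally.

The agonist bypasses missing nerves, but what supplies the oxygen? These animals probably cannot defend their circulation against pentobarbital, so I could mistake poor delivery for poor fat. I will record them awake instead. Handling then matters, so I need 90 minutes of acclimation at 33 °C and a preliminary saline injection. Once readings settle, I will give 1 mg/kg CL-316,243 subcutaneously and subtract baseline from the 40–180 minute average. My circulatory reasoning is only a hypothesis, so I will check any shortfall by measuring respiration in freshly dissociated brown fat.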